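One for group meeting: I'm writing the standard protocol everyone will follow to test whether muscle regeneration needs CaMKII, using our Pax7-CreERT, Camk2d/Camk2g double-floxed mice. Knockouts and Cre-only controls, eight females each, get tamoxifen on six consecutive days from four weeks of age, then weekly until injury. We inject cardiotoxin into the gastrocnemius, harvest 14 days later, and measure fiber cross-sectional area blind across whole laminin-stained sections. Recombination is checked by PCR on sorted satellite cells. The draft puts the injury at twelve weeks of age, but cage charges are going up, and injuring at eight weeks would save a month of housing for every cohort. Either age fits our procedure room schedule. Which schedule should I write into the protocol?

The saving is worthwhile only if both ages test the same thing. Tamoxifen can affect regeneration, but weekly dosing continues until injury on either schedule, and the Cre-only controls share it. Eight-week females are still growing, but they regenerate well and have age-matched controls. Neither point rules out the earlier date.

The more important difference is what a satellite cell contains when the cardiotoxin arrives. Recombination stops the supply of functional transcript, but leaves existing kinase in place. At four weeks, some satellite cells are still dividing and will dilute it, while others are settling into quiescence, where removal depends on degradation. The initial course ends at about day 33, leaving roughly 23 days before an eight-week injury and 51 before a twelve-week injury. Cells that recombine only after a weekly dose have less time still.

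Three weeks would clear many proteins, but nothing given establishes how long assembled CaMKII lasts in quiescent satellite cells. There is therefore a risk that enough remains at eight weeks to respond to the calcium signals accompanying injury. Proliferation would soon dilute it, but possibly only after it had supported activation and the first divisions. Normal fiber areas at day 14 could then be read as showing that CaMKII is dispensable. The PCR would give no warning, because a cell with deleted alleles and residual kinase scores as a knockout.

The same objection applies at twelve weeks. An extra month helps only if resting cells degrade much of the kinase within that month, so the argument casts doubt on both dates without showing that either fails. What settles it is an empirical fact that no inspection of the schedule could supply: CaMKII can remain in quiescent satellite cells for at least three months after tamoxifen. Even 51 days cannot be trusted.

Dilution offers a way forward. If the divisions after an injury remove the protein too late for that round of repair, they can still prepare the cells for another round.

The protocol should therefore specify two injuries in both genotypes, the first at twelve weeks and the second in the same muscle at twenty, after full regeneration, with fiber area measured at twenty-two. The second injection should go ahead only once a western blot shows CaMKII loss in myoblasts from the regenerated muscle of a few additional knockouts, compared with controls. Sections taken at that stage will show whether the fibers already differ in size.

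This costs more housing than either proposal, but avoids building an ambiguous negative into every cohort. Because the rebuilt fibers also carry deleted nuclei, a deficit would show that regeneration needs CaMKII without locating that need in the satellite cells alone.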